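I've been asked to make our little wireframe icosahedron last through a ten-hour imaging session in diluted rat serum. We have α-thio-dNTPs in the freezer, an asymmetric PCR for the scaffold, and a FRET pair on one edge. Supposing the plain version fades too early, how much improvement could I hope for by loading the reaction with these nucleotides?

I shouldn't load it to the PCR's limit. At 35% or more, small wireframes can fold poorly and survive less well than at 20%, despite successful synthesis. Replacing 20% of each dNTP can roughly double the ten-hour intact fraction, though nearly half may still be lost. That comes from a bipyramid in mouse serum, so neither the gain nor the penalty is assured for mine. I'll start at 20% beside an unmodified control, and judge it by a folding gel and by survival in rat serum and matched nuclease-free buffer.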